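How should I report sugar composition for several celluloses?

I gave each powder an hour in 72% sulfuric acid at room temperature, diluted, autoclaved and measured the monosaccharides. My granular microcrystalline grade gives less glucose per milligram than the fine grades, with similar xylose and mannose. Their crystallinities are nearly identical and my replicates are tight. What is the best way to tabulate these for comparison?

Most people would normalise to 100%, but that hides undissolved cellulose and inflates hemicellulose's share. Some coarse, agglomerated grades resist a one-hour swell despite unremarkable crystallinity. Ball-mill and dry yours, then compare one and four hours in the acid at room temperature, including an easily hydrolysed control. If glucose climbs while xylose and mannose hold, use the longer swell. Falling xylose indicates degradation. Do check, because four hours has limited support. Tabulate recovery-corrected anhydro sugars against dry mass and state the shortfall, which may remain several percent.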